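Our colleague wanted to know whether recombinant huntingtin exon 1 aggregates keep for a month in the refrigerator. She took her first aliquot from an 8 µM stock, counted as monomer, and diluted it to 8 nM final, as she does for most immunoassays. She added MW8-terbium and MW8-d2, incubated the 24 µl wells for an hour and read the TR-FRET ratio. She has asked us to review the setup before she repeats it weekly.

Her wells will probably read as blank whether or not the aggregates survive. MW8/MW8 TR-FRET detects them only from roughly 40 nM, with a range of about two log units. This pair achieves picomolar sensitivity in washed electrochemiluminescence assays, which are a different format.

She should dilute the stock eightfold and combine 12 µl with 12 µl of mix containing 4 ng MW8-terbium and 40 ng MW8-d2, giving 500 nM. Because evidence for the limit is thin, she should first titrate twofold and confirm that 500 nM lies high in the proportional region.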